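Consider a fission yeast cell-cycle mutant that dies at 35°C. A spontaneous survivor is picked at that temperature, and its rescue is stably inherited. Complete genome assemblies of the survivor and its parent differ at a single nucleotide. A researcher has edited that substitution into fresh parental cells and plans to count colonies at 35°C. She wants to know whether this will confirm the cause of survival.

Suppose colonies form when function exceeds a requirement T at 35°C. In a simple additive model, the parent supplies P, the candidate S and other new variants H, so selection guarantees only P + S + H > T. A rebuilt strain has P + S, which can fall short when H is positive, making milder temperatures necessary to see rescue. Here the genomes differ only at the candidate, so H = 0 and P + S > T. She should proceed at 35°C, comparing colonies per cell plated for parent, survivor and independent edited clones. Matching the survivor confirms causality.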